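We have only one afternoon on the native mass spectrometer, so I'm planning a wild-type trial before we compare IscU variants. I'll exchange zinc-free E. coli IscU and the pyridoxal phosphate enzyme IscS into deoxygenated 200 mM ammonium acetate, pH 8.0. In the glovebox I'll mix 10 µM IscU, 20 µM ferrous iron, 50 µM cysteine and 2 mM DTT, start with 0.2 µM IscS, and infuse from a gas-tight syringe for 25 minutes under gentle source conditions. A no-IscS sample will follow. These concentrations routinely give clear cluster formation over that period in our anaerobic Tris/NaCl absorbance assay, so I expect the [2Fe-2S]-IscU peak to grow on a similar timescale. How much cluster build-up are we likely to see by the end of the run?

The forecast rests on the absorbance assay, so the issue is how much of that result carries over. Oxygen and zinc are dealt with, and gentle source conditions should limit cluster loss. The iron is just enough for one [2Fe-2S] per IscU, and cysteine is in excess. Full loading would require about 100 turnovers per IscS, or four per minute, so the yield could fall substantially if the enzyme slows.

The concentrations are the same in both experiments, but the medium is not. At pH 8.0, 200 mM ammonium acetate contains about 10 mM free ammonia. That is enough to buffer a micromolar reaction, but ammonia is also a small nucleophile that could interfere with pyridoxal phosphate chemistry. Tris is an amine too, but it is much bulkier, so tolerance of one does not establish tolerance of the other. Acetate also weakly binds ferrous iron, and replacing the salt may alter IscU folding and its interaction with IscS. Intact proteins in the spectrum would not show that catalysis had survived these changes.

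The readouts differ as well. Absorbance can include other iron-sulfur species, whereas your peak counts only [2Fe-2S]-IscU that survives ionisation. The no-IscS sample cannot resolve this, because slow assembly and poor detection would both leave the two runs looking alike, and your afternoon would be gone.

The Tris/NaCl time course therefore supports no dependable yield estimate. There is a real risk of little or no visible build-up in 25 minutes, and I would not plan on matching the usual rate. Before the instrument session, run your anaerobic absorbance assay with the exchanged proteins in the exact ammonium acetate mixture, alongside Tris/NaCl, and use that comparison to set the IscS concentration and incubation time for the infusion.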